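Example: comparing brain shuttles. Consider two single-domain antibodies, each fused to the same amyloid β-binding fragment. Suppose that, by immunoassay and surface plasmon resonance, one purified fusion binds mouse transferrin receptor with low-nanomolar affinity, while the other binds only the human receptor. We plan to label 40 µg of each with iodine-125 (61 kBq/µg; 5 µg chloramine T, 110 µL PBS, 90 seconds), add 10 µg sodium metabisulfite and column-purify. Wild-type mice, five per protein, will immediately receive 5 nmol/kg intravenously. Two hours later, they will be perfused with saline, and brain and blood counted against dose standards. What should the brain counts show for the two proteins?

The fusion that binds mouse transferrin receptor should give much higher brain counts. As a rough estimate, expect around 1% of the injected dose per gram, against 0.1% or less for the human-specific fusion, with a correspondingly higher brain-to-blood ratio.

Wild-type mice display only the mouse receptor on their brain endothelium. One fusion can bind it and be carried across, while the other has only nonspecific entry, and perfusion removes most of the tracer left in blood. The shared amyloid-binding fragment favours neither protein, and these mice have no plaques to retain it.

Chloramine T is an oxidant, so could labelling destroy the binding on which this difference depends? It would have to inactivate most of the molecules, and these conditions are mild: roughly 0.2 mM oxidant for 90 seconds, followed by quenching and purification. Iodine substitution is also sparse. Assuming a mass near 40 kDa, 40 µg is about 1 nmol of protein, and its 2.4 MBq corresponds to about 0.03 nmol of iodine-125. Only about one molecule in thirty is labelled, almost always with a single atom. Immediate injection leaves little time for radiolysis. A loss of binding large enough to erase the contrast is unlikely.

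A 25 g mouse receives roughly 5 µg, or 300 kBq, so both groups' brains will be readily countable, and the mouse-receptor binder should lead by something like tenfold or more.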